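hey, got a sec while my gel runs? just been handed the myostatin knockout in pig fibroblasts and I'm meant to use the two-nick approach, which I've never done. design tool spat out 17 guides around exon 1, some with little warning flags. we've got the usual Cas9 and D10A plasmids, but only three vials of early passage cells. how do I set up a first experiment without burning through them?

Thaw just one vial, refreeze some at the first split, and screen three or four pairs on the rest. If anyone has PK-15 or spare late-passage pig fibroblasts, screen in those instead and save the young cells for the real knockout.

- Pick pairs on opposite strands, with PAMs facing outwards and nicks about 40 to 70 bp apart, downstream of the start codon. That will eliminate many of the 17.
- Read the flags. Drop guides with four consecutive Ts (which stop U6 transcription), extreme GC content or matches in repeats. A modest off-target score matters less with paired nicking.
- Sequence a 500 to 700 bp amplicon from your cells or leftover donor tissue before ordering guides, since breed SNPs can ruin one. Have the plasmids ready before thawing if you can.
- Test delivery with GFP. Electroporation usually beats lipids here, so start with about 500,000 cells and 3 to 5 µg endotoxin-free DNA per 100 µl nucleofection, aiming for at least 40% positive.
- Run each pair with D10A in duplicate, using equal amounts of the two guides. Include a GFP-only control and ordinary Cas9 with one good guide.
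- Harvest at 72 hours, run the PCR on a gel and analyse Sanger traces with ICE or DECODR. Go by DNA, because fibroblasts make too little myostatin for a useful western.

I'd move on with any pair giving roughly 20% editing or better. If Cas9 works but no pair does, recheck orientation and the D10A plasmid, then try the guides with different partners. Don't spend cells ranking them singly with Cas9, since a mediocre cutter can still work well in a pair, where it only has to nick one strand. If nothing works, suspect delivery and enrich by sorting, or switch to nickase protein with synthetic guides.

Use vial two for making clones and leave the third untouched. While screening, plate some spare fibroblasts at cloning density in 15 to 20% serum, at 5% oxygen if available. Getting colonies before they senesce is often harder than the editing.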